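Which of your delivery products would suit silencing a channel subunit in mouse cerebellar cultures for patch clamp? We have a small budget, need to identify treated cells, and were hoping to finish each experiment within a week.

I don't sell products, but I'd use an shRNA plasmid that also expresses GFP, delivered by calcium phosphate. It is cheap, and although only a few percent of neurons take it up, that is enough for patching.

1. Get two or three hairpins and a non-targeting control in the same backbone, checking Addgene first. Prepare endotoxin-free DNA.
2. Transfect on day 2 in vitro with 1 to 2 µg per well of a 24-well plate. Leave the precipitate on for 20 to 45 minutes in serum-free medium, then wash.
3. Return the cells to their saved conditioned medium, since fresh serum can kill granule neurons.
4. Record green cells, alternating with control transfections. For resting conductance or firing in granule neurons, plan on days 14 to 18. These properties take about two weeks to settle, so a working hairpin can look inactive earlier.

A week may do for other currents, if yours is present in controls by day 7. Timing varies with the target, and a stable subunit can outlast the week, so pilot days 7, 10, 14 and 18 before committing. Confirm knockdown by immunostaining or the isolated current, because untransfected cells will swamp a blot.

If you can borrow a nucleofector, electroporating before plating gives more labelled cells and two extra days of knockdown. Lentivirus is better for bulk validation or Purkinje cells, which transfect poorly, but it costs more and makes a week tight. Self-delivering siRNA avoids cloning, although a dye label shows uptake rather than silencing.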